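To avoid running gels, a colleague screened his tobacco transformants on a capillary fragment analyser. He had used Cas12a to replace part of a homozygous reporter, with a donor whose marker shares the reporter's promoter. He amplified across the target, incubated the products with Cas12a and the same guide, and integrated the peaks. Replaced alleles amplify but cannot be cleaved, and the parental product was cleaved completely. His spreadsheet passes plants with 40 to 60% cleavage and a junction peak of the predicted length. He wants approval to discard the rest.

That pass list would label doubtful plants as heterozygous replacements and throw away the best candidates. The shared promoter allows donor molecules to recombine into a junction of exactly the predicted length and integrate elsewhere. Half cleavage can come from an indel or from altered tissue that contributes no seed. Precise peak sizing resolves neither problem.

Rewrite the filter so that plants with cleaved signal near zero and any junction peak rank first. Having no intact sites probably reflects strong, early nuclease activity, which favours inherited replacement. Widen the junction window too, because real targeting with end joining on one side can add hundreds of bases. Use half-cleaved plants to fill spare space, and put mostly cleaved plants last.

This order is a tentative guide, since end joining can remove both sites without replacement. Check it by selfing and testing about twelve offspring per plant for individuals with the junction, no original allele and a purely donor-derived spanning product. Examine both ends in those individuals by blotting and long-range PCR.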